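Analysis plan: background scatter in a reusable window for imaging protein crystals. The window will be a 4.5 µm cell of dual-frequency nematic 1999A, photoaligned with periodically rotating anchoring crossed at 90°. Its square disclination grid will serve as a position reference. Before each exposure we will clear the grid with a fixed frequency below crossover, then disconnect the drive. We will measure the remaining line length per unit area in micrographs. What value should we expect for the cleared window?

Lines in these micrographs can come from a grid that returns after switch-off. Low-frequency drive stands the director upright, but the cell can then relax into a partly restored grid. An energy barrier probably protects the network, with some of its structure surviving reorientation of the bulk. We therefore cannot expect zero line length from the proposed reset.

We will replace it with a downward sweep through the crossover, which leaves fewer defects.

1. We will establish the crossover at the working temperature and choose frequencies on either side of it. The margins must allow for drift and for drive heating, which is considerable in 1999A.
2. We will sweep from the upper frequency to the lower at constant amplitude. The recipe for 1952H is 5 kHz to 1 kHz at 8 Vrms, but our mixture needs its own settings.
3. We will hold below crossover and then switch off, allowing tens of seconds for switching.
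4. We will image after relaxation at zero field, both between crossed polarizers and without polarizers, since disclinations can be faint in the first view.
5. We will trace the disclinations and divide their total length by the imaged area. The dark, winding bands seen between crossed polarizers are not disclinations and will be excluded.

The expected result is a stable, largely disclination-free texture with a low line density, though some defects can remain. If grid patches survive, we will confirm that the sweep crossed the crossover, then try a slower sweep or higher voltage first.

To learn whether this window needs the sweep, we will repeat both resets on the same rewritten grid at equal voltage and total time. The reported background will be the line density measured with the field off after the complete sweep and hold.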